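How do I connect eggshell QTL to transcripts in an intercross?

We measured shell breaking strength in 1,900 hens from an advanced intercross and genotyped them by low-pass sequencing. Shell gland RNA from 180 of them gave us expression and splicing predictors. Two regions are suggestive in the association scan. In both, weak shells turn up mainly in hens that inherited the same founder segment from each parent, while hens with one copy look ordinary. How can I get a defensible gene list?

Your regions look recessive, so the most useful change is to carry recessive association statistics into the gene analysis. An additive test keeps roughly 2q/(1+q) of the chi-square signal for a fully recessive allele of frequency q. At q = 0.3, you lose over half.

You can keep predictors trained on dosage. Each allele copy may alter a transcript equally even though shells weaken only with two, so both analyses track the same haplotype.

1. Fit a mixed model with a genomic relationship matrix three times. Code reference homozygotes, heterozygotes and alternate homozygotes as 0/1/2, 1/0/0 and 0/0/1. Require minor allele and tested homozygote frequencies above about 0.5%.
2. At every variant, take whichever recessive test has the smaller P value. Negate effects from 1/0/0 so that everything refers to the alternate allele.
3. Compare the scans. Where recessive peaks are stronger, use the recessive statistics, with no significance filter, for both S-PrediXcan and colocalization. Keep additive statistics where they fit better.
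4. Run S-PrediXcan on expression and splicing. It calculates Z = Σ w·z·σ(variant)/σ(prediction), with dosage weights w, association z-scores z and standard deviations σ. Use this summary form even though you have individual records, because regressing shell strength linearly on predicted expression is still additive. Apply Bonferroni correction to genes and intron clusters separately.
5. Run coloc.abf around peaks with P < 5×10⁻⁸, sizing windows to the linkage disequilibrium in your cross. Keep significant genes with PP.H4 above 0.8.
6. Add the best colocalized variant as a covariate and confirm that the peak vanishes. Plot shell strength and the transcript measure by genotype to check inheritance and direction.

Experience with this approximation is limited. Selecting between codings inflates significance, and dosage correlations only approximate those between recessive tests. Look for inflation outside your peaks, and never accept a gene without colocalization.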